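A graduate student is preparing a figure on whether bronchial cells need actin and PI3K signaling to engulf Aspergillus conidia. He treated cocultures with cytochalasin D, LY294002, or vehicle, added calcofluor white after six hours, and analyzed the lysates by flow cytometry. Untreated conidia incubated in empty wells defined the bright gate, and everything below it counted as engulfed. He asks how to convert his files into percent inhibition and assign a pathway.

Determine which conidia are inside by their position in confocal z-stacks with the host membrane labeled. Percent inhibition depends on that count, and the current files cannot supply it. Conidia in epithelial coculture can stain weakly while still external. A gate from empty wells misses this even at the matching time, so uptake in the vehicle group could be overstated severalfold.

The repeat should go as follows.

1. Label all conidia before adding them. Calcofluor can serve here, because it only marks their location. Use the same serum conditions in every group.
2. Fix at each sampling time, including an early one with negligible uptake. Apply fluorescent wheat germ agglutinin at 5 µg/mL for 30 minutes.
3. Image the entire cell volume. A single plane can make conidia resting on top look engulfed.
4. Examine orthogonal or three-dimensional views, and score as internal only those wholly within the cell outline.
5. Count 100–200 cell-associated conidia per well, using three wells per treatment in each of three independent experiments.
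6. Calculate uptake as 100 × internal / (internal + surface-bound). This is not a share of the inoculum, much of which washes away. Percent inhibition is then 100 × (1 − treated uptake / vehicle uptake).
7. Include macrophages as a positive control, expecting roughly 70% uptake or more within an hour.
8. Test each drug on conidia alone with FUN-1. Cytochalasin D at 10 µM and LY294002 at 3 µM can almost shut down conidial metabolism, so a drug effect need not implicate a host pathway. Inactivity itself proves neither engulfment nor death.

Support for the staining problem comes from a narrow range of cells and isolates, and different gating could change its size. He may return to flow if external conidia in his cocultures are visibly bright, the populations separate, and the values agree with parallel stacks, including the early sample.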